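Dear student,

Add thrombin to a cell from a blood vessel's lining, and a fluorescent sensor for active Rho gathers at its underside. Extra DLC1 protein stops this, yet an extract of the entire cell shows undiminished Rho activity. What happens in one small region gets lost among everything that continues as before. I thought of this while reading your plan.

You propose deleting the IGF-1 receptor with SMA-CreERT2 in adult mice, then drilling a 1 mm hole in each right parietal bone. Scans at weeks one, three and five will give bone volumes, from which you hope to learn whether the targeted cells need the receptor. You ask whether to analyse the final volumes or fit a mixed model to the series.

Both analyses begin with a figure that covers more territory than your manipulation does. The outer surface and cut edge are your cell's underside. The dural surface, where about three fifths of new bone grows and this driver seldom recombines, is the rest of the extract. Either test could therefore report no difference despite a substantial local deficit.

Keep the mixed model as a secondary analysis. Check the labeling in injured reporters on your own tamoxifen schedule. At five weeks, cut central sagittal sections and outline new bone above the old outer cortex, beyond the cut edge and beneath the inner cortex. Give each mouse three averages, and make your main genotype comparisons at the labeled sites.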